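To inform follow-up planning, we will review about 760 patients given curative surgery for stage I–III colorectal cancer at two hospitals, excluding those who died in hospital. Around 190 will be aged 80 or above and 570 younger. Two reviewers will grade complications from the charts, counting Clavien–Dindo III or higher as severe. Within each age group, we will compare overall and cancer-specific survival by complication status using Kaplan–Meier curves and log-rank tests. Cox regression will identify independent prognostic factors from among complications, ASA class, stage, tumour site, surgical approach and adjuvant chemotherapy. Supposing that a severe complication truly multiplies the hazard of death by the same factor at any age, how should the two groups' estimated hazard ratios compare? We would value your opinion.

Your older patients will probably be less fit, have more right-sided tumours and receive less chemotherapy, so I first considered whether that could create an apparent age effect. Each hazard ratio is calculated within an age group, however, so differences between the groups mainly change baseline hazard, which cancels. To separate the ratios, these factors would need substantially different links with complications in each group. Frailty could do a little of this, but ASA class, stage, site and approach cover the main routes. Chemotherapy also has a second role, because complications can prevent it, so adjusting for it may remove part of their effect, especially in younger patients. Fitting the model with and without it will show how much.

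Excluding hospital deaths does more than tidy the cohort, since it removes the frailest patients with complications, probably more often among the elderly. That could pull their ratio towards one, but a large shift would require heavy, selective early mortality. After mostly elective curative surgery I would expect a small one. Chart grading also depends on which interventions were offered, though grade III or higher events are usually well documented.

Other-cause deaths will be commoner after 80. They would dilute the overall survival ratio if complications affected only cancer deaths, but you have assumed a common multiplier on the hazard of death, so that dilution does not apply.

I would therefore expect similar hazard ratios in both groups, apart from sampling error, even though the absolute survival gaps may differ. If roughly 10–15% have severe complications, you will have only about 20–30 such older patients, so their interval will probably be wider, and the two estimates could differ by up to roughly twofold by chance. Compare them with an age-by-complication interaction term, since one significant log-rank test and one non-significant test would not demonstrate a difference.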